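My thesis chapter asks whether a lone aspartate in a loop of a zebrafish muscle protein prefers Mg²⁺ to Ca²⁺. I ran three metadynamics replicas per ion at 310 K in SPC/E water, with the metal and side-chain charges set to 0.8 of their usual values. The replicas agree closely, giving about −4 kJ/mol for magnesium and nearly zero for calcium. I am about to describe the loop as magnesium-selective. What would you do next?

Hold that claim until you have tuned each metal against acetate. Using 0.8 for both can suit magnesium while costing calcium roughly 3 kJ/mol of binding, which is most of your gap. Every replica shares that error.

Try 0.85 for calcium and 0.80 for magnesium, scaling acetate to match and keeping each system neutral. Check both standard binding free energies against experiment and adjust as needed, because 0.85 is only lightly tested. Then redo the aspartate with your fitted factors. Call the loop selective only if its preference stands well above acetate's.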